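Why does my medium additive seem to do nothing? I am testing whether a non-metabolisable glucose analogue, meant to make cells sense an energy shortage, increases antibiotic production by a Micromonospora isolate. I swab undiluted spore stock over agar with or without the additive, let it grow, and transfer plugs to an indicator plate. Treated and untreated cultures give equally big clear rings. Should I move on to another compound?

Try fewer spores first. A crowded lawn can turn on antibiotic production, probably because it starves, so your untreated culture may already be doing what the additive should trigger. Compare treatments at about 10³ viable spores per plate, keeping the agar volume constant. This advice comes from limited Streptomyces evidence, and findings differ among labs, so also plate 10⁴ and 10⁵ and check where your untreated rings stay small. Before abandoning the additive, compare extracts by LC-MS, because rings that look equal can hide real chemical differences.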